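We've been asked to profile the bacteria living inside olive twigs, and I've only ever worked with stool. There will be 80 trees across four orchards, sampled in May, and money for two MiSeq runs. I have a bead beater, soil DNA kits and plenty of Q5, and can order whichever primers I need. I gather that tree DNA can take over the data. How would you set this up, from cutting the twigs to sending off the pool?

I'd use 799F and 1193R, which largely avoid chloroplast DNA and give a larger mitochondrial product that you can remove on a gel. Order 799F with a phosphorothioate bond between its last two bases, or use non-proofreading Taq. Otherwise Q5 can trim off the 3′ mismatches that exclude chloroplast.

1. Cut four twigs of similar age around each canopy, sterilising secateurs between trees. Pool by tree, record cultivar and keep chilled.
2. Within a day, treat with 70% ethanol for one minute, 2% hypochlorite for three, and three sterile water rinses. Freeze, keeping some final rinses as controls.
3. Grind in liquid nitrogen, since soil kit beads won't break wood, then bead beat and extract 50 to 100 mg. Randomise orchards across batches, each with a blank, because contamination matters far more than with stool.
4. Run triplicate Q5 reactions with tailed primers, including the protected 799F, for about 30 cycles, choosing the annealing temperature by gradient. Dilute failures tenfold, as olive phenolics inhibit PCR.
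5. Excise the bacterial band at roughly 480 bp including tails, then index for eight cycles and bead clean.
6. Pool equally, add the blanks and a mock community, and request 2 × 300 reads with 15% PhiX.

Pilot eight trees first, ideally spiked into someone else's run. Suppression varies with primer and enzyme, so check that chloroplast reads almost disappear. All 80 fit on one run, leaving the second for repeats. If you need comparability with V4 studies, use 515F/806R with plastid and mitochondrial PNA clamps checked against olive, and expect more host reads.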